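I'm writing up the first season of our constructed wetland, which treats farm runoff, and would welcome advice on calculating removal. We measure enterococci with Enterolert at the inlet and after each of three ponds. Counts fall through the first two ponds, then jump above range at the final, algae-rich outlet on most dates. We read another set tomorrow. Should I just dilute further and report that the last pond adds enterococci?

Dilution cannot tell you what is glowing. Other bacteria resident in that pond could saturate its trays on every visit while your inlet counts true enterococci. Tomorrow, before discarding anything, choose about ten fluorescent wells randomly from each tray, including both sizes, and test them by *Enterococcus*-specific PCR under suitable containment. Accept a tray's estimate if all confirm, stating how many you checked. Otherwise, check every positive and redo the table lookup with confirmed wells, or report it as unquantifiable. Calculate removal from confirmed results, and label earlier readings presumptive.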